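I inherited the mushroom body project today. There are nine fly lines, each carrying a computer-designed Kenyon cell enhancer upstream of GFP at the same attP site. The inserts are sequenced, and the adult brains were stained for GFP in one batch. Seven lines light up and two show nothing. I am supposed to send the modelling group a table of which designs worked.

I can't mark those two inactive yet, because I don't know that they still have normal Kenyon cells. The shared site, sequencing and seven positives don't tell me that. I'll co-stain about ten age-matched brains per line for Dachshund and GFP, beside a positive line, and image the entire Kenyon cell clusters. Normal Dachshund without GFP goes down as no detectable adult activity. If Dachshund is missing there too, but stains elsewhere, I'll enter "inconclusive, possible cell loss or altered identity." If it is missing everywhere, I'll restain.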